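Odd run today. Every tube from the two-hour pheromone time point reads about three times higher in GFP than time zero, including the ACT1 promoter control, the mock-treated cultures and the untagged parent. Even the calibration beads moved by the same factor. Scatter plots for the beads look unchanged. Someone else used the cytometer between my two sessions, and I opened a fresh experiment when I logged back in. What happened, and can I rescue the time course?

Most likely the GFP detector voltage or gain was different in your second session, because the fresh experiment loaded defaults or inherited the other user's settings. Beads don't respond to pheromone, so their matching shift puts the change in the measurement, and their unchanged scatter argues against a fluidics or blue laser problem. The time course is very probably recoverable.

Compare the GFP channel metadata in one FCS file from each session. Voltage is usually stored as $PnV and gain as $PnG, where n is the parameter number. If those match, check that you used the same detector and filter, the same choice of area or height, and the same compensation. If everything agrees, ask the facility whether anyone swapped a filter or recalibrated.

To rescue the data, divide the two-hour bead median by the time-zero median for the same peak, then divide your two-hour GFP values by that factor, using linear values. With multipeak beads, confirm that the ratio holds across the range your cells occupy, and fit a calibration curve for each session if it doesn't. Then subtract the untagged parent's corrected median at each time point. The mock cultures and ACT1 control should land close to their starting values, which gives you an independent check.

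Check that bright cells haven't hit the top of the scale, since clipped values can't be recovered, although the median survives if fewer than half are clipped. Also, if your pheromone-treated reporter rose only threefold like everything else, it will show no induction after correction. In that case, look for shmoos and check the pheromone stock, mating type and dose, since BAR1 strains need much more alpha-factor.

Next time, duplicate the original experiment or load saved settings, and confirm the bead position before running samples. You can also stop each time point with cycloheximide, allow equal time for GFP maturation, and read everything in one session.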